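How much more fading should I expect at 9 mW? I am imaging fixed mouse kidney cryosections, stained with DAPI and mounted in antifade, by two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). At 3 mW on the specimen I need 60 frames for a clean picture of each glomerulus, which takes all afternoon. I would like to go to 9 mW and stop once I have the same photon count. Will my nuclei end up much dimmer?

Probably not. The familiar cubic rule predicts 27 times faster fading, but it is unsafe for DNA stains. In conditions like yours, DAPI's bleaching exponent b lies above 1 but no higher than 2, and its signal exponent s is about 1.7. Expect fading 3^b, or 3–9, times faster, with up to 6.5 times fewer frames. Bleaching per finished picture changes by 3^(b−s), roughly 0.5–1.4 times. Plan on the top end, or nearer 1.8 with saturation. The evidence is limited, so compare fading rate divided by signal per frame on fresh fields at 3, 6 and 9 mW.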